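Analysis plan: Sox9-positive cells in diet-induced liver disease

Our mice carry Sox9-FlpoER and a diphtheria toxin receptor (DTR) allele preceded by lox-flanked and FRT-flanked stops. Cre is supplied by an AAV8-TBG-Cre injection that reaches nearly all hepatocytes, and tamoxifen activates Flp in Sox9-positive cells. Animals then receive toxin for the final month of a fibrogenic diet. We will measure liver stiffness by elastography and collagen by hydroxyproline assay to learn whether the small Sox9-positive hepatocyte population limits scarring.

Fibrosis after ablation reflects all the cells the toxin kills, including unintended ones. Here the vector leaves nearly every hepatocyte dependent on the FRT-flanked stop alone. Because unintended killing is roughly population size × fraction recombined × probability of lethal leak, even rare read-through could matter. Controls given an empty vector would avoid this injury, and the target cells could falsely appear protective.

The primary comparator will therefore be DTR littermates that lack Sox9-FlpoER but receive AAV8-TBG-Cre. Their vector dose, tamoxifen, toxin and diet will match the ablation group exactly. If numbers permit, we will add Flp-only DTR mice and mice with both recombinases but no DTR. We will state that the primary comparison leaves the Flp allele unmatched.

This precaution is extrapolated from limited Cre/Dre evidence. To check it, we will run the comparator's full schedule on normal chow, with and without toxin, measuring ALT, cell death and collagen. We will adopt the shortest effective course and change systems if background damage approaches the expected effect.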